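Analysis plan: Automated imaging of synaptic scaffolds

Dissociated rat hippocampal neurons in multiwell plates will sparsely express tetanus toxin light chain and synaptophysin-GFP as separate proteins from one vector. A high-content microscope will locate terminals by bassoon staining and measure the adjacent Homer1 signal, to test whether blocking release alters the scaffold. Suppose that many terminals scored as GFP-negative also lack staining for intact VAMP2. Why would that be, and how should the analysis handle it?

Terminals missing both signals do occur in these cultures, even with strict GFP thresholds. The cause is unsettled. Toxin might act where GFP is too faint to detect, or the terminals might be immature, poorly stained or using another VAMP isoform. Any silenced terminals scored as active would dilute a Homer1 difference.

As a safeguard, not yet benchmarked against within-well controls, sister wells will receive reporter-only virus, with matched infection and imaging ages. The primary analysis will compare GFP-positive synapses in toxin wells with GFP-positive synapses in reporter-only wells.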